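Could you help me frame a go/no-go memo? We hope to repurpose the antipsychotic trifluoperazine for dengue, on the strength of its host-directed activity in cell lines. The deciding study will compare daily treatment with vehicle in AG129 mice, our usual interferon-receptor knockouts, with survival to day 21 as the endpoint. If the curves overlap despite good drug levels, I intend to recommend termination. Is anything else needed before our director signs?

Overlapping curves would not justify termination. Trifluoperazine inhibits dengue in C57BL/6 macrophages but is inactive in AG129 macrophages, perhaps because it requires interferon signaling.

Check this with your isolate. Infect bone marrow-derived macrophages from both strains at a multiplicity of 5, with 10 µM drug or vehicle for 24 hours. Compare viral RNA and infectious titer within each strain, confirming viability and virus growth.

If AG129 cells respond, your no-go stands. If only wild-type cells do, write "hold, efficacy unresolved" and commission tests in primary human cells.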